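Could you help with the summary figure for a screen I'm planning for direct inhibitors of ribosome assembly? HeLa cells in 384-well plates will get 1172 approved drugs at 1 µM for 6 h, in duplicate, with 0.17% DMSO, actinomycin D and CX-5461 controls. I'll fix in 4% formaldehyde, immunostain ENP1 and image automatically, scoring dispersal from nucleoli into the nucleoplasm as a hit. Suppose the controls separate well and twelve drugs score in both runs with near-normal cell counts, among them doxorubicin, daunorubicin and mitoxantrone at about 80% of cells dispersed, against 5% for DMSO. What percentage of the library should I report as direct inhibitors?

ENP1 concentrates in nucleoli because it binds newly made small-subunit precursors. It disperses when rRNA transcription stops or nucleoli break down, whatever the cause. DNA damage can do this by silencing RNA polymerase I well within 6 h, before cells are lost, so normal counts don't exclude it.

That matters for your hits. Doxorubicin, daunorubicin and mitoxantrone all intercalate into DNA and poison topoisomerase II at around 1 µM, so you'd expect strong, reproducible dispersal without any action on the assembly machinery. Your controls can't make the distinction either, since actinomycin D and CX-5461 both block rRNA transcription and can damage DNA.

You therefore can't report any percentage as direct inhibitors. Label the figure "12 of 1172 drugs (1.0%) reproducibly dispersed ENP1" and mark those three as known DNA-damaging agents. The other nine remain unclassified. Stain for γH2AX after all twelve at the same dose and time, and measure nascent rRNA with 5-ethynyl uridine. Hits that spare DNA and transcription then merit pre-rRNA processing and target-binding tests.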